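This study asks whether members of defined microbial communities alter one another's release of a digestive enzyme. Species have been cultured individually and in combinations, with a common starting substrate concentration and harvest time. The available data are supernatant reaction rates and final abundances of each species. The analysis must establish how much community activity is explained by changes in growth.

Expected activity will come from density calibrations, because output can saturate and per-cell extrapolation would then misclassify population gains or losses as altered secretion. Each species will be cultured alone, under matching conditions, across final densities encompassing its individual and community abundances. We will fit Vᵢ(n) = uᵢn/(Kᵢ + n), with asymptote uᵢ and half-saturation density Kᵢ, and test it against proportionality. The expectation will be ΣVᵢ evaluated at community abundances. Departures will be reported as apparent secretion changes, with propagated uncertainty. The unadjusted sum of monoculture rates will accompany every prediction as a benchmark.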